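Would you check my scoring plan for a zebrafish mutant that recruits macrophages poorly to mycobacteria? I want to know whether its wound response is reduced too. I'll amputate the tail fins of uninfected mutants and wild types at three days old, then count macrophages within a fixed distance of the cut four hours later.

Your region is suitable. Counts miss recruits when a boundary excludes where they gather, as in four-day-old ears infected with *Mycobacterium marinum*, where macrophages collect around the vesicle. There you would image the surroundings against mocks first. Your region has no cavity wall and already includes the tissue beside the cut.

Amputation is also a necessary check before calling the defect infection-specific, since it can reveal defects that other injury assays miss. Use the same distance for both genotypes and count at four hours as planned.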